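When protease removes an engineered protein from whole bacteria, it is easy to conclude that the protein was displayed outside. If the envelope has become leaky, however, internal copies are destroyed as well. A membrane-anchored control can conceal the damage, possibly because the enzyme reaches it less easily.

A native gel can mislead in a comparable way. A complex treated with cross-linker may run as two halves despite being assembled in solution, possibly because chemical modification weakens a contact that electrophoresis then breaks. Each test helps to create the loss that it reports.

Consider a worked case.

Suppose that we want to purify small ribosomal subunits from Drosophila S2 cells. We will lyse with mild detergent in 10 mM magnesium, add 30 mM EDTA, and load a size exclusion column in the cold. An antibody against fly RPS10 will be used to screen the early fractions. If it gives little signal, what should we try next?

The screen relies on one attachment lasting through both disassembly and separation. Conditions that undo a major association often undo minor ones, and the missing part is then mistaken for a missing whole.

Like the protease, EDTA reaches further than intended, since magnesium supports rRNA folding as well as subunit pairing. Like the gel, the column sorts whatever comes loose. We might therefore discard good subunits as a failed preparation. Because we actually want dissociation, omitting the treatment can serve only as a control.

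In human lysate, 30 mM EDTA appears to remove essentially all RPS10 from the small subunit and some RPLP0 from the large. In flies this is a suspicion to test before changing antibodies. Run treated and untreated lysate, retain the late fractions, and locate subunits by absorbance and rRNA-specific probes, since fly 28S splits into halves that run near 18S on denaturing gels. Blot the entire run beside input. Release should show as full-length RPS10 eluting late, away from intact 18S rRNA, only after EDTA. Pool the fractions that contain the 18S peak.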